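This method is for making round nanopores in ultrathin silicon on buried oxide by gold-nanoparticle-assisted etching. Bulk silicon practice relies on an HF-rich bath for straight pores, but such a bath can still hold about eight times too much peroxide for a thin film. With 200 nm gold on 18 nm (100) silicon, 155 mM peroxide sends particles sideways, even in about 19 M HF. They cut slits under 10 nm wide and up to several micrometers long.

At this HF concentration, the peroxide level decides whether slits or round pores form. Particles probably stay attached and keep etching at high peroxide, but detach on reaching the oxide at low peroxide. Alternatively, less peroxide may just slow their travel. Whether its absolute concentration or its ratio to HF matters is unclear, so reproduce both.

Mix a fresh bath of water, 49% HF and 30% H2O2 at 160:320:1 by volume, giving about 19 M HF and 20 mM peroxide. Lowering the peroxide only to 40 or 80 mM does not consistently give round pores. This HF can kill through small skin exposures and demands full HF precautions. One way to etch is to tape the backside and apply 20 µL to a 5 × 7.5 mm chip for 60 seconds.

On 12–18 nm silicon, use 40–200 nm gold, which detaches in this bath and leaves pores about 4–5 nm wide. Particles about as wide as the film is thick sometimes stay lodged.

Inspect the result by SEM over fields several micrometers wide, where pores show up through their circular oxide undercuts, about 200–300 nm across. Expect tracks beside some pores even in this bath. If you find slits in place of pores, first try halving the peroxide at fixed HF, and confirm that pores still open.

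The recipe holds for gold on 12–18 nm (100) silicon over oxide. Avoid much thinner films: with 10 nm gold, 5 nm silicon fragments and develops large, irregular pores even at low peroxide.

For other doping, orientations, catalysts or weaker HF, etch one chip in your usual bath and one at 160:320:1 for 60 seconds, then compare slits and undercuts by SEM. Keep the usual bath if it gives pores without slits, and switch if only the new one does. For bulk silicon, start with the usual HF-rich bath and compare the two baths if particles wander. For gold on 12–18 nm silicon over oxide, use 160:320:1 from the start.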